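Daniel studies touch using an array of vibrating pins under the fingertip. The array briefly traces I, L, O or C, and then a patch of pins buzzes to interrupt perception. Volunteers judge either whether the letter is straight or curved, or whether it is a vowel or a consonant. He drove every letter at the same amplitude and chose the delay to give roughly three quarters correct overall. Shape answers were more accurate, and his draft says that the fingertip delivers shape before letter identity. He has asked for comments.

Daniel should measure and equalise how detectable each letter is before comparing the tasks. The buzz may swamp I and L more than O and C. Feeling nothing would then suggest "straight", while giving no help with vowels. Identical amplitudes and calibrated average accuracy cannot prevent this.

1. Run a letter-or-nothing pilot with the same buzz and half the trials blank. Interleave all letters at onset delays spanning chance to ceiling, and jitter the buzz's position so that overlap gives no reliable cue.
2. For each volunteer, letter and delay, compute d′ = z(hit rate) − z(false-alarm rate) from the shared blanks, and bootstrap confidence intervals.
3. Compare letters at intermediate delays, where differences show. Check whether the weak letters share an answer in either task.
4. Adjust individual amplitudes, change the buzz or replace letters until detection is similar, then retest. If two equally frequent categories are felt with probabilities a and b, and the first is guessed on a proportion c of unfelt trials, the gain is (c − 0.5)(b − a)/2. A detection gap of 0.2 can thus add five percentage points. The remaining gain should be small beside the expected effect.
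5. Rerun at common delays that keep both tasks off floor and ceiling, holding each letter's settings constant across tasks. Include a detection block and inspect errors by letter.
6. Fit each volunteer with s = 1 − exp(−(delay/α)^β), the probability of feeling a letter, using one α per letter across tasks and a common β. Predicted accuracy is s + (1 − s)g, where g is that task's probability of guessing the letter's correct answer. Give blanks their own curve. Compare this by AICc with a model having one α per task. If the letter model wins, the gap need not reflect different processing.

This approach rests on limited evidence from vision, and matching is untested, so he should check whether the gap survives it. Matching does not equate the features each task needs, and U-shaped masking would require another curve.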